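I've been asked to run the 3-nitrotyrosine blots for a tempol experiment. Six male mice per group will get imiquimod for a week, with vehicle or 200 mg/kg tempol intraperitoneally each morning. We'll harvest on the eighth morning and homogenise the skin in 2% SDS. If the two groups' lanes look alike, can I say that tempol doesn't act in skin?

I would be judging a whole day from its last moment. Anything that acts briefly and then wears off can hide in that interval. Rapamycin's restraint of seedling roots can fade like this, possibly through precipitation, so a late measurement understates their sensitivity.

My blot could likewise make a working drug look useless. Tempol lowers skin 3-nitrotyrosine within half an hour, yet by 24 hours the signal is back at diseased levels, even in mice that are improving. Protein turnover might explain it. Matching lanes would therefore not show failure.

I'll request an eighth injection for both groups, stagger the doses, and snap-freeze each animal's skin 30 minutes after its own injection.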